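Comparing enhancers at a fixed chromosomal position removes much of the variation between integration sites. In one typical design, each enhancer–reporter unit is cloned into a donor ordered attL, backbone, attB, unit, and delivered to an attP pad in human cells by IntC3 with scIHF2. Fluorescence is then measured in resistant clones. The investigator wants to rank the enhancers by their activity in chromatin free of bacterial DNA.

That ranking requires knowing what lies beside each enhancer. Although the donor's two sites look as though they should excise the backbone first, IntC3 usually integrates the complete plasmid through attL. Map it from that site: attP, backbone, attB, unit, attL. Bacterial DNA thus probably adjoins the enhancer and may affect expression. Because this behavior is documented only narrowly, genotype every clone at both junctions for attL, attB and backbone-free routes. Design in a separate removal step, such as Flp excision of an FRT-flanked backbone, and verify the loss before comparing fluorescence.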